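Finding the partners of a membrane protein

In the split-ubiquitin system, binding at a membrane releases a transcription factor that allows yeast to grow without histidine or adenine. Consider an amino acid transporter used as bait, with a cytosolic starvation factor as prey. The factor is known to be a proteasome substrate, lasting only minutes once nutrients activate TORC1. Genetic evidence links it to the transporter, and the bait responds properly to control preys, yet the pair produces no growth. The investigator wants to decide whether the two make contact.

Moving the assay to a membrane does not protect a soluble prey from destruction. Cells on nutrient agar have active TORC1, so little prey may survive to meet the transporter. Rapamycin seems an easy answer, but a stabilizing dose such as 200 ng/mL halts growth, while a dose that permits colonies may fail to stabilize.

The better target is the proteasome itself. Supplement the agar, at about 55°C, to 75 µM MG-132, 0.5% DMSO and 0.003% SDS, the last of which helps the inhibitor enter ordinary yeast. Prepare the growth control and each single-reporter selection this way, and duplicate them without MG-132. Spot tenfold dilutions beside the control preys and allow three days at 30°C. Binding is indicated when the pair surpasses the negative control under selection despite equal growth without it.

Experience with this formulation is limited, and the dose may need lowering if it impairs the controls. An immunoblot should show prey accumulation before a negative is believed. A positive needs independent biochemical support, since the inhibitor spares many proteins.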